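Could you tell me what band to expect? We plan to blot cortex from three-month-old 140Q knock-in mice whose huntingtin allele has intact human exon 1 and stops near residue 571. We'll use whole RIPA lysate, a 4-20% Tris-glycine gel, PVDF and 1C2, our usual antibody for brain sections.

Your confidence in the detection comes from a different assay. A protein can contain an antibody's target sequence and still go unseen, because binding also depends on the protein's form and preparation. Here, staining in sections is vouching for a blot of a scarce fragment, and a blank lane could persuade you that the allele makes nothing.

Despite the long repeat, 1C2 can miss this fragment, and PVDF can lose it. Use nitrocellulose and mEM48, starting at 1:50, which detects soluble and aggregated forms. Transfer the stacking region to keep the aggregates.

Then expect a band near 50 kDa. Your allele gives an exon 1-sized species, and the longer predicted product may never appear. On Tris-acetate the same fragment can run near 100 kDa. Results vary between laboratories, so check that your band comigrates with a repeat-matched exon 1 transgenic control and is absent from wild type.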